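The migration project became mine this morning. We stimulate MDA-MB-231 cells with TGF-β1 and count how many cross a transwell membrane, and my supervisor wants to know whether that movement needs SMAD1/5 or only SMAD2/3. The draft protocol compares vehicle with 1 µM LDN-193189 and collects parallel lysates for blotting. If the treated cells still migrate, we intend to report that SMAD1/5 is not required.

Would continued migration really justify that conclusion? It would only if SMAD1/5 were off, and this treatment will probably leave it partly on. LDN-193189 at 1 µM silences a BMP stimulus, yet some TGF-β-driven phosphorylation survives it. Perhaps drug-bound ACVR1 still holds SMAD1/5 within reach of TGFBR1, although that is not established.

Fortunately, SMAD1/5 is more sensitive to TGFBR1 inhibition than SMAD2 is. I will therefore add a group receiving 1 µM LDN-193189 plus SB-431542, trying 0.125 and 0.25 µM, with single-drug controls alongside.

Before seeding any inserts, I will blot lysates taken about an hour after stimulation, since the signal may fade unaided by the end of a migration assay. For each normalized phospho-band, the surviving fraction is (inhibited − unstimulated) / (TGF-β alone − unstimulated). I will keep the smallest dose that puts phospho-SMAD1/5 at baseline with phospho-SMAD2 nearly intact.

Even if LDN-193189 alone stops migration, I cannot claim that phosphorylation was abolished, because partial inhibition blocks some phenotypes. Either way, I would like to confirm the answer by deleting both SMAD1 and SMAD5.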